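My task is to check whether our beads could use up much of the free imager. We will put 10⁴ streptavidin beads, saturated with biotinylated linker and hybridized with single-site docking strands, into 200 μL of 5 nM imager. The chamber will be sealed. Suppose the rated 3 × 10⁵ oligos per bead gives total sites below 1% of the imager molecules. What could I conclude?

Evaporation could shift the concentration, but the seal prevents that. I am letting a capacity stand for usable sites, which misleads when an answer needs their actual number. On 1 μm beads made this way, imagers can find just hundreds, a thousandfold below the rating, perhaps from crowding. A binding model would need events counted over whole beads and converted by simulation.

My question needs only a ceiling, though. At most 3 × 10⁹ sites face 6 × 10¹¹ imagers, so full occupancy would remove 0.5%, and any shortfall makes that smaller. I can use the rated capacity and conclude that binding to docking sites leaves the free imager essentially unchanged.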